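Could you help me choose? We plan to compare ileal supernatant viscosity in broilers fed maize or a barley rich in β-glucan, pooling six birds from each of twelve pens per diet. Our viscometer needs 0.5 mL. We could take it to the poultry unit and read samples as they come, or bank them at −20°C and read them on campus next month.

Sample volume is the usual worry with chickens, but six birds should easily supply half a millilitre.

The bigger difference is that your second option lets thawed material represent fresh. Cold can disable a delicate component while the sample looks unchanged. Certain virophages, small viruses that depend on giant ones, reportedly lose their infectivity when frozen as free particles, though nobody knows why.

Your delicate component is dissolved β-glucan. In pig digesta, freezing and thawing can hide essentially all its thickening, probably by aggregating the chains. I would suspect the same in broilers, in which case barley could wrongly look no more viscous than maize.

So take the instrument to the birds. If some samples must be frozen, thaw them, spin at 12,000 × g for 10 minutes and split the supernatant. Read one half unheated, and the other after 10 minutes sealed at 80°C, mixing and cooling. Heat the maize controls too, since their viscosity may also rise. Read a few of those samples before freezing, to learn how close either stored value comes to fresh.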